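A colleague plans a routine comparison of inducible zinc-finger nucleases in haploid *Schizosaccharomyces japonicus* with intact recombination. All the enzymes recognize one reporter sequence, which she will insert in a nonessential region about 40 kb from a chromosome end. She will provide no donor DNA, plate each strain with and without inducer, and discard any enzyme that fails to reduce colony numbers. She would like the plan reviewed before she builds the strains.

A colony count registers only those breaks that cells fail to survive. In the related yeast *S. pombe*, almost every cell survives cutting beside gal1, near a dispensable end, even without a donor or telomere seed. Survivors lose about 20 kb inward and join one repeat to another, which probably explains their escape. Whether her *S. japonicus* locus behaves this way is untested, and if it does she would discard active enzymes.

She should search tens of kilobases on each side for repeats, and build one pilot strain using a known active enzyme and its target at that position. The key step is to compare early cutting, measured by qPCR across the site and normalized to an uncut locus, with induced and uninduced colony counts. She needs no-enzyme and no-site controls.

Little apparent cutting calls for checking induction and repeating, since rejoined sites look intact. Extensive cutting with normal plating calls for a new, internal site and another pilot. Once counts fall sharply only with both enzyme and site, she should calibrate survival against cutting and screen the panel.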